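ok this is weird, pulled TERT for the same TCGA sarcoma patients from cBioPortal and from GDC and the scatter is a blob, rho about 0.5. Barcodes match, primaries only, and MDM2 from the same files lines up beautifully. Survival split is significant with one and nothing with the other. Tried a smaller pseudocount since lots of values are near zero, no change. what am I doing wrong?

Probably nothing. The two sources process the reads differently, and TERT is scarce enough for that to matter. cBioPortal's PanCancer Atlas and Firehose studies use older RSEM estimates on hg19, while GDC uses STAR counts on hg38 with a newer annotation. When a tumor has only a handful of TERT reads, assigning a few differently scrambles its rank. MDM2 is abundant and hugely amplified in some sarcomas, so it lines up regardless. A pseudocount can't help, because it changes neither the ranks nor a median split.

I'd check these in order:

- Color the scatter by GDC raw counts, using the unstranded column. If the blob is mostly below about 10 reads and the higher samples agree, you're at the detection floor.
- Count the zeros and see where each cutoff lands. With a median at or near zero, ties and the choice of > versus >= can move many patients.
- If samples with plenty of reads also disagree, suspect gene model differences. Exon coverage in recount3 can show where those reads fall.

For survival, don't trust either split yet. Pick a primary source on grounds other than its p value. Convert each version's log2(value + 1) to z scores within the same patients, since their units differ. Fit identical continuous Cox models to both versions with the same clinical file, and compare hazard ratios per standard deviation and confidence intervals, since p values on opposite sides of 0.05 can hide similar estimates. If zeros dominate and you also need groups, choose one rule before looking at more curves, such as at least 10 reads versus fewer, check that it isn't just tracking library size, and use a comparable threshold for RSEM.

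Adjust for histology too. TCGA sarcoma mixes subtypes with different outcomes, and many leiomyosarcomas and undifferentiated pleomorphic sarcomas maintain telomeres through ALT, so low TERT doesn't imply an indolent tumor.

Report both estimates with their pipelines, your rho and the fraction of patients who switch groups. If the association still appears in only one version, report it as not robust to quantification. For the underlying telomere question, TERT amplification and ATRX loss are useful alternatives, or use qPCR or a TRAP assay if you have suitable tissue.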